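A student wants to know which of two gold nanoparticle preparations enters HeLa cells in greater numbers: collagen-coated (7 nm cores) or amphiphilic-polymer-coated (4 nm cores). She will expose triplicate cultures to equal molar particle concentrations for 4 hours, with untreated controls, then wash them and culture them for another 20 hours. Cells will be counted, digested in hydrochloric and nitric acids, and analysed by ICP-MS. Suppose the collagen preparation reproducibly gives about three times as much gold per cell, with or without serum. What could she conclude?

ICP-MS measures the amount of gold, so comparing particle numbers requires dividing by the gold in each particle. This scales with core volume, and a 7 nm core holds (7/4)³, or about 5.4, times as much as a 4 nm core. Equal numbers per cell would therefore give the collagen preparation 5.4 times the signal. A threefold signal corresponds to only 3/5.4, or about 0.56, times as many particles.

The collagen preparation delivers more gold, but the ranking by number is reversed. Assuming that washing removed surface-bound particles, cells contain roughly 1.8 times as many polymer-coated particles as collagen-coated ones at harvest, with or without serum.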